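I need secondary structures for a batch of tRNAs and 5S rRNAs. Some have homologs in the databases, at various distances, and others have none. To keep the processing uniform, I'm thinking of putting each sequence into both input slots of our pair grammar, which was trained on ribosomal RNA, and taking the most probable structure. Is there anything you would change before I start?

Yes, change what goes into the second slot. When these RNAs are aligned to themselves, such a grammar adds base pairs without any net increase in correct ones. You would match the single-sequence grammar's sensitivity while giving up around 10 percentage points of positive predictive value, which is the proportion of predicted pairs that are real. For each target, look up a homolog with 55–80% identity and enter that instead. Expect both measures to beat single-sequence folding by around 20 points. Run the targets that have no partner except themselves through the single-sequence grammar.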